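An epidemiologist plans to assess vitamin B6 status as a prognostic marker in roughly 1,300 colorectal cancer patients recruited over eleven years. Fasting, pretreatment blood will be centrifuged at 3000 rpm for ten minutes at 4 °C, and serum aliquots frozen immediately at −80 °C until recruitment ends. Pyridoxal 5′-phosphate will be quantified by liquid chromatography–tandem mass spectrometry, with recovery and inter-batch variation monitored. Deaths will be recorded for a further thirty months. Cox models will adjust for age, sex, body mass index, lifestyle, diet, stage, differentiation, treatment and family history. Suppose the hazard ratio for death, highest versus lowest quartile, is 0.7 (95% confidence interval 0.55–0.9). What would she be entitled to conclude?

I'll start with PLP in the patient, where it circulates mostly bound to albumin. Inflammation draws it into tissues and speeds its turnover, while alkaline phosphatase, often raised with liver metastases, converts it to pyridoxal. Sicker patients can therefore have lower PLP on identical diets. Stage adjustment captures only part of this, and the remainder could plausibly explain a hazard ratio of 0.7. That limits causal claims, but a marker of illness can still be prognostic.

Next come the tube and freezer. Light and phosphatase can remove PLP, but prompt processing limits both. Could eleven years of storage make low PLP a proxy for early enrolment and poorer treatment? That would require losses large enough to reshuffle quartiles spanning a severalfold range, together with a substantial survival trend. In aliquots kept at −80 °C, I expect small losses, so this is unlikely. Stratifying by enrolment year would check it cheaply.

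I think she can conclude that higher pretreatment serum PLP is associated with better overall survival, with about 30% lower hazard (interval 10–45%) in the highest versus lowest quartile after the stated adjustments. She cannot infer that supplements would help, or that PLP adds information beyond C-reactive protein and albumin.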